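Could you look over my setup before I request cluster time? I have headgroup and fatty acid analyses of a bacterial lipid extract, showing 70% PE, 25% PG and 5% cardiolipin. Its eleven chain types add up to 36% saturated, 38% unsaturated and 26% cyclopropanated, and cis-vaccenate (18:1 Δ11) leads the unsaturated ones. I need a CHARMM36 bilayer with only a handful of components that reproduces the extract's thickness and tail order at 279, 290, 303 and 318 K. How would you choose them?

Most people take the commonest native species for each headgroup, but that tends to produce a bilayer that is too ordered, especially when chilled. Those species usually have palmitoyl at sn-1, which would make half your chains saturated. Discarding the rarer chains also removes irregularity that hinders packing, so fixing saturation alone may still leave the membrane too thick. Here is what I would do.

First, hold your three class totals, minor chains included, as firmly as your headgroup ratio. Score any candidate with Σxᵢnᵢ/ΣxᵢNᵢ, in which xᵢ is the mole fraction of lipid i, nᵢ counts its chains of the class in question, and Nᵢ counts all its chains. Cardiolipin has four.

Second, replace vaccenate with non-native oleoyl, 18:1 cis-Δ9. Its more central double bond loosens packing and stands in for the diversity you removed. For the same reason, choose cy17:0 cis-9,10 over a chain with its ring at position 11.

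Third, adapt the standard starting blend of 72% POPE, 23% di-cy17:0 PG and 5% cardiolipin with two palmitoyls, one oleoyl and one cy17:0. In your case, use 66% POPE, 4% dioleoyl PE, 25% of the PG and 5% of the cardiolipin. That rounds to your 36:38:26. Keep both PG tails kinked, since this does most to hold saturation down.

Fourth, budget for a reference containing the whole composition at all four temperatures, and run microsecond replicates of both systems at 279 K. Plot area, thickness and trans dihedral fraction against temperature, comparing slopes as well as values. An excess of up to about 0.02 nm in cold thickness is expected, but curvature there suggests ordering.

Labs have had mixed results with this substitution, so let that reference decide whether you adopt it. Use the reference itself if you later need permeation, compressibility or protein-driven lipid sorting.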